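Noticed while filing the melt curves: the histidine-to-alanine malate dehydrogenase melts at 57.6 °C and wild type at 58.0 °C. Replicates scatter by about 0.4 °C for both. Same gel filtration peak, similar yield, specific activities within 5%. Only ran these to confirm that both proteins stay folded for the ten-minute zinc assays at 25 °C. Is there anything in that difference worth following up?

No. A 0.4 °C difference is the same size as your replicate scatter, and even if it were real, it would be a trivial change for a point mutant. The matching gel filtration peaks, yields and activities all support a normally folded protein, and both melt more than 30 °C above your assay temperature.

Record the two melting temperatures with their scatter and replicate numbers, note that the mutation had no appreciable effect on thermal stability, and go ahead with the zinc assays.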